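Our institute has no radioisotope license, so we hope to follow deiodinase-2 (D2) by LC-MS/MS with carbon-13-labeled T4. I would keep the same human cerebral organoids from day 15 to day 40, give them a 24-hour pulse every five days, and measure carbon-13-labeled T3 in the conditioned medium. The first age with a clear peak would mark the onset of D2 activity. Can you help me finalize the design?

Grow enough extra organoids to sonicate some at every age. Your design dates the first detectable release of T3, and the enzyme may be present earlier. With radiotracer, day-20 male iPSC-derived organoids from one protocol show D2 in sonicates but no labeled T3 in medium. For your instrument and ages, check medium against sonicates before relying on it.

At each harvest, wash the organoids cold, sonicate on ice in 0.1 M PBS with 1 mM EDTA and 0.25 M sucrose, and measure protein. Pilot 0.5 µM labeled T4, 10 nM unlabeled T3, 20 mM dithiothreitol and 50–100 µg protein in 200 µL for 1–3 hours at 37°C. Look for linear product formation, clearly above tissue-free blanks, with less than 20% of the substrate consumed.

Quantify labeled T3 against standards, subtract the blank, and divide pmol by mg protein and hours. Omit the factor of two used with radioiodine, since your carbon label stays with the product.

Hold T4 constant across ages, and use the sonicate series to date the earliest detectable D2 capacity.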